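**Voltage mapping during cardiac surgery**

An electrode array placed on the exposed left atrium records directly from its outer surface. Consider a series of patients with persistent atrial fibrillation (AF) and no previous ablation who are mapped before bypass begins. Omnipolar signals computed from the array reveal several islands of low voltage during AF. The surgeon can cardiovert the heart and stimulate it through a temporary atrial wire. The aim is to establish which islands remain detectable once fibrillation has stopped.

Most operators would first record in sinus rhythm or pace at 600 ms, then discard the islands that disappear. This comparison slows the atrium as well as organising it, allowing rate-sensitive muscle to recover its voltage. With catheter mapping, all but about a tenth of the missing zones can be expected back at 250 ms. Rate affects the muscle whichever instrument records it, but the epicardial proportion is uncertain and should be measured as follows.

1. **Record two references.** After cardioversion and before any ablation, map the whole region in bipolar mode at 600 ms and then at 250 ms, leaving the run more likely to restart AF until last. Hold the array, settings and wire position constant.
2. **Watch capture and pressure.** Reject beats without 1:1 atrial capture, and suspend pacing if pressure declines. When 250 ms proves unsustainable, document the fastest workable interval and report that patient separately, since islands may stay hidden.
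3. **Align the recordings.** Use similar sampling density, and pair sites no more than 3 mm apart along the surface.
4. **Apply uniform thresholds.** Mark voltage under 0.5 mV as low and under 0.2 mV as very low, having checked that these catheter values suit the array.
5. **Sort the islands.** Fixed islands stay low at 600 ms. Functional islands recover at 600 ms but fall again at 250 ms. Unconfirmed islands are normal in both runs. A recovered island lacking a fast recording is indeterminate.
6. **Summarise.** Give each count, then divide the fixed and functional total by all islands examined at both rates.
7. **Verify.** Look for closer agreement of AF voltage with fast pacing, and for disproportionate conduction slowing within functional islands. Try other overlap criteria and a second wire position.

These expectations may fail in paroxysmal AF, after earlier ablation or with bipolar AF recordings. A reproducible island is not thereby shown to be fibrotic or worth ablating.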